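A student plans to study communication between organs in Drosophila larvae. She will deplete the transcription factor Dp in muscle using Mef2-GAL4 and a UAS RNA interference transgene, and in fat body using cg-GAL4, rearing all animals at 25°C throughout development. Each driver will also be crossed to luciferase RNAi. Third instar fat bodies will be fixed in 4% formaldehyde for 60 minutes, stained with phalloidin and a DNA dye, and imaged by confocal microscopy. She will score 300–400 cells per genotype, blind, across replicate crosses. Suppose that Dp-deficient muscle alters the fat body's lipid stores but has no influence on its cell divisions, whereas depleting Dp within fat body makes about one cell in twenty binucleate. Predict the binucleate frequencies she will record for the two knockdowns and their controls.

She should record about 5% binucleate cells with cg-GAL4 driving Dp RNAi, roughly 15–20 of those scored, and essentially none with the muscle knockdown or either luciferase control.

Fat body and muscle both arise from mesoderm, so early Mef2-GAL4 activity in fat body precursors is conceivable. To produce binucleate cells, however, it would have to deplete Dp substantially. A brief embryonic pulse of RNAi would be buffered by maternally supplied Dp and then fade, and in larvae this driver is active in muscle with no appreciable fat body expression. The muscle knockdown should therefore change lipid stores while leaving the cells with one nucleus each, as in the controls.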